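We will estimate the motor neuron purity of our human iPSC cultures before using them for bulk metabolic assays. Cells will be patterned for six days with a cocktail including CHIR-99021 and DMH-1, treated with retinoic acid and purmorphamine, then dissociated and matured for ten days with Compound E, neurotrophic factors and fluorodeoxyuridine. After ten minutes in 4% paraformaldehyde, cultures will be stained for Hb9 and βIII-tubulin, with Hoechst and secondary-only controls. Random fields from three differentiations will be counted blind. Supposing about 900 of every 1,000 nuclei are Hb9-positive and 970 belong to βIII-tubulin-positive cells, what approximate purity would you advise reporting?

I would report a motor neuron purity of about 90%, defined as Hb9-positive nuclei over all nuclei, with about 97% of cells being neurons.

Hb9 is the marker that identifies motor neurons here, while βIII-tubulin labels neurons generally. The counts therefore suggest roughly 90% motor neurons, 7% Hb9-negative neurons and 3% other cells. Using all Hoechst-stained nuclei as the denominator is appropriate because every cell contributes to a bulk metabolic assay.

Some spinal interneurons also express Hb9, but they would have to be abundant to shift the estimate. They are a small population, and retinoic acid with purmorphamine strongly favours motor neuron fate. The high purity also fits the treatment, since Compound E drives progenitors out of the cell cycle and fluorodeoxyuridine removes cells that keep dividing. Secondary-only controls check for background from the detection antibodies, and blind counting of random fields limits selection bias.

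Give the figure as the mean of the three differentiations, with their spread, for cultures matured for ten days.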